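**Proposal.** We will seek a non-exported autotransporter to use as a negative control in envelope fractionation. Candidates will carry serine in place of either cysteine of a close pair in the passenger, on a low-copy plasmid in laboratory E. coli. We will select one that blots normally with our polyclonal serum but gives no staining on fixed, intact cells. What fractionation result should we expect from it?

**Review.** The control is selected for escaping a probe. Such a selection finds molecules with concealed binding sites as well as molecules that are missing. Amyloid researchers face this when an amphipol polymer seems to prevent fibrils: they form in quantity but scarcely brighten the dye, possibly because polymer covers them.

Here the serum stands in for the dye, and the substitution for the additive. Your chosen control could fractionate just like wild type, leading you to blame a sound separation.

Changing one paired cysteine can remove all polyclonal staining from a passenger that still reaches the surface, functions and blots normally, apparently because its new conformation hides the epitopes. Before adopting a candidate, expose unfixed cells to 20 µg/mL proteinase K at 37°C, timed to strip wild-type passenger but spare a protease-sensitive periplasmic protein. A retained passenger should survive on the blot, yet be digested after permeabilisation. Also require no release into the medium and no surface staining of a distant epitope tag.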